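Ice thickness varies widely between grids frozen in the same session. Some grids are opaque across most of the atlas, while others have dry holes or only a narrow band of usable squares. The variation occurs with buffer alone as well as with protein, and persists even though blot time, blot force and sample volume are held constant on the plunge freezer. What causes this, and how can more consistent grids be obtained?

The likeliest cause is uneven wetting from inconsistent or fading glow discharge. Treat small batches, film side up, starting around 15 mA for 45 to 60 seconds, and freeze within 20 minutes. The drop should spread immediately. If it beads, repeat the discharge.

Next comes blotting paper, which dampens in the chamber. Equilibrate at 4°C and 95 to 100% humidity, and replace the paper on a fixed schedule. Bent grids or misaligned tweezers also blot unevenly, so use flat grids and grip each at the same depth.

To distinguish these, freeze six buffer grids, each freshly discharged, and record their order. Consistent ice implicates the old discharge routine, progressive thickening suggests paper, and a recurring band suggests tweezer or pad alignment. If the scatter persists, try another grid lot.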